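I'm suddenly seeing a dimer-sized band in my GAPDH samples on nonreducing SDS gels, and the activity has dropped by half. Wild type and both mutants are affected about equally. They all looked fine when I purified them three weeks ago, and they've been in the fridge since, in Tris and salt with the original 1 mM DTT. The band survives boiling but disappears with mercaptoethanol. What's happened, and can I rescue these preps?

Your GAPDH has almost certainly oxidized, and there's a good chance of recovering much of the activity. DTT at 1 mM won't last three weeks in the fridge, and a band that survives boiling but disappears with mercaptoethanol indicates a disulfide between subunits. The catalytic cysteine is particularly easy to oxidize, which would explain the activity loss in all three preps.

Try the rescue on a small aliquot of each:

- Add fresh DTT to 10 mM at pH 7.5 to 8 and leave for 30 to 60 minutes at room temperature.
- Spin, recheck the concentration, and assay alongside untreated protein.
- Repeat the nonreducing gel, desalting and adding 20 mM N-ethylmaleimide before SDS so disulfides can't form during denaturation.

If specific activity returns to its original value, treat the rest and desalt into buffer containing 1 mM EDTA, 10% glycerol and 2 mM fresh DTT. Snap-freeze single-use aliquots and store them at −80 °C.

If the band disappears but activity stays low, some of the catalytic cysteine has probably become sulfinic or sulfonic acid, which DTT can't reverse. In that case, repurify all three for kinetics, because differing inactive fractions would look like mutant effects. Either way, repeat any important measurements made as the preps aged.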